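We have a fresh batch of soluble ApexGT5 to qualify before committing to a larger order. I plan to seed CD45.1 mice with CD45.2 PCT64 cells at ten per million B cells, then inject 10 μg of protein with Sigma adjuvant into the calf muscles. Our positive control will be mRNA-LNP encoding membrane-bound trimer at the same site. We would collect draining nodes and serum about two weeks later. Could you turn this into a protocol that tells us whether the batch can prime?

The most important change is to put your main protein group on intraperitoneal injection and collect its spleens. At ten precursors per million, ApexGT5 in Sigma adjuvant hardly primes through muscle. The same amount given intraperitoneally produces lasting splenic germinal center responses and specific IgG. Since the mRNA works well intramuscularly, your current plan could pair a convincing positive control with a false verdict against a good batch.

1. Transfer the cells as planned and verify their frequency. A tenfold shortfall gives poor responses even intraperitoneally.
2. For each mouse in the main group, bring 10 μg of trimer to 100 μL in PBS. Add 100 μL of Sigma adjuvant and mix for at least 25 minutes.
3. Inject the entire 200 μL intraperitoneally.
4. Keep the intramuscular mRNA group to show that the transferred cells can respond. Any difference between it and the main group reflects the whole regimen, so do not attribute it to membrane anchoring.
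5. Retain intramuscular protein as a route control, using the same batch and dose in a volume approved for muscle. The intraperitoneal recipe works, but it has not been run head to head with muscle delivery, so this arm is informative. Add adjuvant-only mice for both routes.
6. Around day 13, take spleens, draining nodes and serum. Count CD45.2 cells among germinal center B cells, and assay epitope-specific IgG.

If neither protein group responds, hold off on a verdict. Check the trimer and the transfer, and repeat at about 100 precursors per million. If the calf injections prime well, you can match routes in later work. If only the intraperitoneal group responds, you have shown that delivery matters, though not why. Note the intramuscular limitation in the batch record and pass the batch as able to prime.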